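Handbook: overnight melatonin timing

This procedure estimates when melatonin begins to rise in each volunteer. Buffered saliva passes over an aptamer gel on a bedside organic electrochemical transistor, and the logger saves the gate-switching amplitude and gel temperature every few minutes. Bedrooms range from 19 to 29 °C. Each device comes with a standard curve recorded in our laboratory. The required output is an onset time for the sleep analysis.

Most people would apply the supplied curve and find the threshold crossing. However, temperature can silence or invert an aptamer's signal while it still binds, apparently by changing its refolding. A real rise could then look flat or falling, even after baseline correction.

1. Recalibrate three gels and matched nonspecific DNA controls at 19, 21, 25 and 29 °C, to cover the bedrooms. Neutral melatonin may signal through capacitance even in dilute, salty gels, so the DNA's shape matters.
2. Stabilize the blank amplitude ΔV₀ at each temperature, then add ascending standards for 15 minutes each. Keep the sign of R = ΔV − ΔV₀, since it establishes polarity.
3. Fit responses clearly above controls to R = Rmax·c/(KD + c), where c is free melatonin. Add temperatures near nulls or reversals to locate their boundaries.
4. Convert readings with c = KD·R/(Rmax − R), using the blank and parameters for the logged temperature, and then estimate onset.
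5. Mark readings near a null as missing, because they cannot show that melatonin was absent. Thermostat future recordings away from it.

This behavior is known from limited cortisol work, so let the calibration show whether your aptamer shares it.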